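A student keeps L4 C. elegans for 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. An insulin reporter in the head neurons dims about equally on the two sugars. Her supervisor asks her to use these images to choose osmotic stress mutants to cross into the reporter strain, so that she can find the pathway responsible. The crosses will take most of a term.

What would a hasty mutant list get wrong? It would assume an osmotic cause. L-glucose escapes metabolism but retains glucose's reactivity, so it can reproduce a real glucose response.

What should she do before crossing? She should repeat all three conditions alongside 40 mM sorbitol, a nonreducing osmolyte, and estimate each glucose's difference from sorbitol with a confidence interval.

How does that guide her choice? Similar dimming on all three solutes justifies osmotic stress mutants. If both glucoses lower the signal beyond sorbitol, she should pursue glucose effects that need no metabolism.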